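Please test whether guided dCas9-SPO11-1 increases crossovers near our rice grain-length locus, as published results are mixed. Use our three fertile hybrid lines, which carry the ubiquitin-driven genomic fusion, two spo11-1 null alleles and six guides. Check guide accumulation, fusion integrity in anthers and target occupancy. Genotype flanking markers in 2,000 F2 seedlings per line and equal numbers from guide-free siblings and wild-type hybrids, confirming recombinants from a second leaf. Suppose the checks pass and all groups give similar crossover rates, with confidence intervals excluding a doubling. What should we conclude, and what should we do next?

My first suspicion would be an inactive fusion, but these plants carry two null alleles and are fertile. Rice needs SPO11-1 for normal meiosis, so the fusion is almost certainly supporting breaks somewhere. Similar rates in guide-free siblings and wild-type hybrids also argue against a depressed baseline hiding a gain. Three lines make an unlucky insertion unlikely, and the second leaf guards against false recombinants. With 4,000 gametes per line and intervals excluding a doubling, I can't blame low power for missing a large effect, although a modest one remains possible.

What I can't tell is where targeting stalled. Occupancy shows that dCas9 reaches the DNA, but SPO11-1 needs its partners and the chromosome axis to cut. The fusion could work at natural sites while sitting idle at mine. Anthers are also largely somatic, so with a ubiquitin promoter my checks could pass with little target binding in meiocytes.

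Alternatively, extra breaks may form and be repaired from the sister chromatid or as noncrossovers. Only a small minority of plant meiotic breaks become crossovers, and my flanking markers would miss the rest. I lean slightly towards a failure to add breaks, but more seedlings wouldn't separate these explanations, and changing guides or promoters now would be guesswork.

I would conclude that this functional fusion, with these guides, does not double crossovers in this interval, and report the upper confidence limit without generalizing to other loci. Before building anything new, I would run DMC1 ChIP-qPCR on early-prophase anthers from guided plants and guide-free siblings, comparing the target with a natural hotspot to show that the assay detects repair intermediates. Guide-dependent enrichment would point me towards repair outcome as the obstacle. Without it, provided the hotspot is detected, I would treat break targeting as the likely failure and retire this construct for the locus.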